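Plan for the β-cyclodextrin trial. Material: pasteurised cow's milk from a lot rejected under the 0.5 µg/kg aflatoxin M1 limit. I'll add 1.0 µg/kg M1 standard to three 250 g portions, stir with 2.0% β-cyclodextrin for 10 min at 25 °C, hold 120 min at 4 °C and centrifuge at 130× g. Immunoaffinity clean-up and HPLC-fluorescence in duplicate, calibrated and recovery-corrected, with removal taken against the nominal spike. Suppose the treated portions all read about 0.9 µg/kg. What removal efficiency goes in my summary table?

Start with how much M1 is in each portion. Your spike adds 0.25 µg to 250 g. But the lot was rejected for exceeding 0.5 µg/kg, so each portion already holds more than 0.125 µg, possibly much more, and pasteurisation does little to remove it. The assay measures native and added toxin together. Background would need to be a few hundredths of a µg/kg to be negligible, and here it is at least half the spike. Calibration and recovery correction won't fix that.

Against the nominal spike, you would calculate (1.0 − 0.9)/1.0, or 10% removal. The real starting level is above 1.5 µg/kg, which gives more than (1.5 − 0.9)/1.5, or 40%. If the lot contains 1.0 µg/kg, removal is 55%, and if it contains 2.0, removal is 70%.

Could the cyclodextrin be running out? You have 5 g, roughly 4 mmol, against roughly a nanomole of toxin. Cholesterol, at around 0.1 mmol per portion, also falls far short of using it up. Binding strength and how well the complex sediments may limit removal, but those are part of the performance you are measuring, and neither rescues the 10% figure.

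So don't enter 10%. On these numbers, removal is at least about 40%, assuming the rejection result represents your milk, and the exact value can't be calculated without the starting concentration. Measure untreated spiked milk from the same lot by the same method, or measure the unspiked milk and add 1.0 µg/kg, then report 100 × (C₀ − 0.9)/C₀. Ideally, also take a spiked portion through the hold and spin without cyclodextrin, so you can separate its effect from processing losses. Until then, enter “at least about 40%, starting concentration not measured”.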